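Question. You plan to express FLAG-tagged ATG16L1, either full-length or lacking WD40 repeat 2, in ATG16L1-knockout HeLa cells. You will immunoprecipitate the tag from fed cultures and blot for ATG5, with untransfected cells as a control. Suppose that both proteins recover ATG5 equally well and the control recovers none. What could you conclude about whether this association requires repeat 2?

Model answer. Bridging by endogenous ATG16L1 is excluded because the cells are knockouts.

The design removes only part of a folded unit. What stays behind can obstruct activities elsewhere in a protein, making the missing part seem necessary. Thus, deleting one ATG16L1 repeat can abolish canonical LC3 lipidation and prevent FIP200 binding despite sparing its site, possibly through misfolding. Removing the whole domain can be milder, delaying induction and lowering basal turnover. Laboratories disagree, so claims about those functions need checking in the cells concerned.

To mislead us in this way, however, the remnant must produce a loss, and here binding is retained. The broken propeller may well be disabling other functions, but a protein without repeat 2 has still recovered ATG5. I would conclude that repeat 2 is dispensable for this association, and report the immunoprecipitation as designed, with no further deletions.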